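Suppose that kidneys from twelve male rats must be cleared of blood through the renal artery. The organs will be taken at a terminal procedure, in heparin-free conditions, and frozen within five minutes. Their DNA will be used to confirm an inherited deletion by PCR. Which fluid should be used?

Inhibition of PCR by heparin is no concern, since none is given.

The plan does substitute another liquid for blood in oxygen-starved tissue, and an ill-suited liquid can injure cells despite cooling them. In rats recovering from 30 minutes of renal ischemia, saline at 4 or 15 °C can cause worse, longer injury than warm clamping, probably through swelling. Preservation solution at 4 °C is gentler. Reports conflict, so survival studies should check this for themselves.

For that harm to matter, however, the kidney must work again, or the measurement must reflect cell health. These organs go straight to the freezer, and swelling cannot change an inherited deletion. Ordinary ice-cold saline is suitable. Flush until the kidney is pale and the outflow clear, then blot, freeze and extract as usual.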